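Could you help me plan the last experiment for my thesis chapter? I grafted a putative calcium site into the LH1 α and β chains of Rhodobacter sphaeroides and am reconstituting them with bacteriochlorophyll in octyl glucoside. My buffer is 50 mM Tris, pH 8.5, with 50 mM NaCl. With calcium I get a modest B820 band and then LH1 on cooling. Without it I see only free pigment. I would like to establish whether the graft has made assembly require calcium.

The usual confirmation would be to repeat this in classic phosphate buffer beside a wild-type control, but both checks can mislead you. A marginally stable construct can lose all calcium-free assembly at an ionic strength of only about 0.06 M. Phosphate at 50 mM and pH 7.5 doubles that and precipitates calcium too. Wild type tolerates it, so its success says little about your graft. I would instead test near 0.02 M, as follows.

1. Work out I = ½Σcz² from each ion's molar concentration c and charge z, including any chelator. Your present buffer comes to about 0.065 M, mostly from NaCl.

2. Remake it without the salt, which is the change that matters most. Use 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, giving about 0.015 M. Do not back-titrate, since that puts ions back.

3. Combine your grafted α with its matching β, because a wild-type partner may fail. Add pigment and dilute the octyl glucoside from 0.9% through 0.75% to about 0.64%, scanning to find the strongest B820 formation.

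4. Divide the mixture, give one half 5 mM CaCl₂, and cool both to 4 °C to form LH1.

5. Prepare a calcium-free control with 15 mM NaCl to match the 0.015 M that CaCl₂ contributes. Then repeat the comparison with increasing salt. The limits I have quoted rest on little evidence, and this will locate yours.

6. Judge yield from B820 and LH1 relative to free pigment. Record peak wavelength separately, since calcium can raise yield without shifting the band.

If calcium-free complexes appear and calcium increases their amount, write that it enhances assembly, giving the fold change and ionic strength. If they remain absent, write only that none were detected under those conditions. Should yields stay poor, try the donor species' carotenoid together with calcium.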